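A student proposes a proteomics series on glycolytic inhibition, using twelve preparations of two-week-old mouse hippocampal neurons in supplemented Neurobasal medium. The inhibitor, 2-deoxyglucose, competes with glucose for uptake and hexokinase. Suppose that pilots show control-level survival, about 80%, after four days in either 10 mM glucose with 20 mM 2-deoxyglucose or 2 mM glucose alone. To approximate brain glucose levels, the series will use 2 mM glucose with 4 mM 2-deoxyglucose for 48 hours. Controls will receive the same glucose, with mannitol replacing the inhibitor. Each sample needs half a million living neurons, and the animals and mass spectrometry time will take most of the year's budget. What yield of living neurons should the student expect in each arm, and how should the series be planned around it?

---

The pilots invite an expectation of 80% survival in both arms, since low glucose was tolerated and the inhibitor-to-glucose ratio remains two to one. This assumes that the ratio alone determines toxicity. The proposed combination has never been tested.

Simple competition gives that assumption some support. If transport and hexokinase are near saturation, reducing both sugars fivefold changes their shares little, and the exposure is also half as long. However, the ratio is fixed only when the medium is added. Cells consume glucose continuously, whereas deoxyglucose is largely trapped after phosphorylation and is removed much less extensively. Losing 1.5 mM glucose would move the pilot's ratio from two to about 2.4, but would move the proposed ratio towards eight. Such consumption is plausible in a dense culture, depending on medium volume and how strongly uptake is inhibited.

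Survival in 2 mM glucose alone does not settle this. Uninhibited neurons can scavenge dwindling glucose and supplement it with other fuels in the medium. With deoxyglucose present, that scavenging draws in an analogue that consumes ATP, accumulates as its phosphate and disrupts glycosylation. Each pilot may therefore have succeeded through a reserve that the combination removes. Osmotic injury is a poor competing concern, because the addition is small and matched by mannitol.

Controls should yield about 80%, so roughly 625,000 starting neurons would just supply one sample before harvesting losses. The treated arm has no defensible figure yet. Lower survival seems more likely than equal survival, and loss of most neurons is a real risk. Extra plating would be a poor remedy, since higher density speeds glucose depletion and the proteome could reflect dying cells and selected survivors.

The twelve preparations should wait for one small trial of both exact conditions, at the intended age, density and volume, with absolute counts of living neurons at 48 hours. If survival matches, plating can be scaled from those counts. If it falls, the series should use the already tolerated 10 mM glucose and 20 mM inhibitor, with matched controls.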